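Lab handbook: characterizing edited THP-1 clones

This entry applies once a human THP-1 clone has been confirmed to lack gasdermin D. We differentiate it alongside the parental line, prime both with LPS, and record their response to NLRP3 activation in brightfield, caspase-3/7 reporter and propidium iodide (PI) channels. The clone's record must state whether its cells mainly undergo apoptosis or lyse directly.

1. Choose 5 mM ATP as the starting trigger for scoring shape. Nigericin can make deficient macrophages balloon while apoptotic caspases are active, probably through osmotic stress, so a clone could be wrongly recorded as lytic.
2. Pilot it against nigericin, blotting for cleaved caspases 3 and 8. This advice comes from mouse cells, laboratories disagree about it, and THP-1 cells may respond weakly to ATP.
3. Include ATP with an NLRP3 inhibitor, because ATP causes blebbing of its own. Temporary blebs are not deaths.
4. Add reporter and 0.1 µg/mL PI two hours ahead, since the reporter may enter intact cells slowly. Capture a baseline, stimulate, and image every few minutes for over two hours to catch late rupture.
5. Compute lag as PI onset minus reporter onset. Positivity alone is insufficient because pyroptosis also activates the reporter. Parental lags define simultaneity.
6. Record shrinking, fragmenting cells with clearly positive lags as apoptotic, since any later rupture is secondary. Record swelling with simultaneous signals as primary lysis, and conflicts as ambiguous.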